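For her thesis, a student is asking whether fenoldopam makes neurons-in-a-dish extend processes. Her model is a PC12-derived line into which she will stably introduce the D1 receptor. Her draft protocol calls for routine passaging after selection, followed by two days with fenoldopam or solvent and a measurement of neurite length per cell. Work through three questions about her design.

PC12-derived cells release dopamine, which apparently drives outgrowth once they express D1, even after selection.

**Why could her comparison mislead?** Solvent controls also grow neurites, potentially hiding fenoldopam's effect.

**How should she prepare the cells?** She should culture and seed them with the antagonist haloperidol (10 µM), then wash thoroughly a day later.

**What should she compare?** She should subtract solvent from fenoldopam outgrowth, keeping 10 µM reserpine in both to deplete dopamine. Evidence comes from one line, so she should verify that 10 µM SKF81297 restores growth under reserpine.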